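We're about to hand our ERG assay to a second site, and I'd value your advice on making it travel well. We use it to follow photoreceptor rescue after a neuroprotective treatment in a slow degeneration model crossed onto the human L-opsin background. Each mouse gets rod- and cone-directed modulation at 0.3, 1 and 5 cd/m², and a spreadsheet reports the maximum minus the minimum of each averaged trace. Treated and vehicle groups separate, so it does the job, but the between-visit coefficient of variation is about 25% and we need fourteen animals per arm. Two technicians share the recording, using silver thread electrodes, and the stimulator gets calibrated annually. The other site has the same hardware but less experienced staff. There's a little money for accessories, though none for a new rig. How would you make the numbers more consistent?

I'd replace the maximum minus minimum first, because noise inflates it, especially as responses shrink. For periodic modulation, use Fourier amplitude and phase at the stimulus frequency, estimating noise from neighbouring frequencies. Otherwise, fit a template for each condition. Reanalyse your existing repeat visits to see whether variation falls, splitting by technician to expose placement differences.

At 5 cd/m², rod-directed responses in L-opsin mice can resemble inverted cone responses. This may not hold everywhere, so check against your cone traces and report inverted responses separately from rod rescue.

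Spend the money on feedback heating to 37 °C, electrode holders and a photodiode for weekly checks of each LED, since drift spoils receptor isolation. Measure both rigs' spectra and calculate their settings separately.

Standardize thread position, dilation, overnight dark adaptation, time of day and time from induction. Then have the new staff record six mice twice, a week apart, aiming for variation around 15%. Balance treatments within each site and technician.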